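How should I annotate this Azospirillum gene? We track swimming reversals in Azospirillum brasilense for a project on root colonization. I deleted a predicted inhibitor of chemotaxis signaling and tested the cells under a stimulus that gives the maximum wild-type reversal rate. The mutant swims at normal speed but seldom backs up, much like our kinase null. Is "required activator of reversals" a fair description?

Not yet, because rare reversals can also mean too much signal. In the Myxococcus Frz pathway, losing an inhibitor increases reversals at low stimulus but nearly stops them at high stimulus, probably through over-signaling. Whether Azospirillum does this needs testing.

Run mutant, parent and kinase null from zero stimulus through the parent's plateau, looking for a mutant curve that starts above the parent and drops below it. Then weaken signaling in the mutant, for example by removing a nonessential amplifier, and repeat the strong stimulus. Restored reversals support an inhibitor. A missing activator predicts no rescue.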